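A microscopist would naturally assume that a stain for unpolymerized actin shows just that. But I read that the probe, DNase I, also sticks to filament ends and mitochondria. In a neuron's growing tip, the surplus can be greatest centrally, which probably makes enrichment at the edge look too small.

Exercise physiologists have a similar difficulty when they score hydration as drink minus urine. Concentrated milk drinks can leave water in the bowel, and the score credits that water to the body. In each case, the number includes more than its label admits.

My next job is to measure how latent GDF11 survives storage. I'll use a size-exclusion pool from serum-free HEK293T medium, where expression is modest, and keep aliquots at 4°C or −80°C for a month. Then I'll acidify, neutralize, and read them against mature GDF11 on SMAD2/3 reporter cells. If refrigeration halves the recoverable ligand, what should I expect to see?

I too would be giving one name to a pooled response, so anything else contributing would raise my estimate. My equivalent of mitochondria or stool water is the activity that acid can produce even in mock-purified medium. Latent TGFβ is a plausible source, though a pH artifact is possible. Both readings may therefore be high. If the background keeps well, which I don't know, the signal will fall by less than half and I'll overrate the fridge. Neither silent untreated aliquots nor tidy dilution curves would warn me.

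I'll follow only the activity that the selective antagonist GASP1 removes. Each aliquot gets non-saturating dilutions with and without 100 nM GASP1, converted to GDF11 equivalents before subtraction. A matched empty-vector purification will be stored and acidified alongside, and should match the resistant signal. I'll also check the comparison without acid, on reporter cells transfected the previous day with the activating protease TLL2.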